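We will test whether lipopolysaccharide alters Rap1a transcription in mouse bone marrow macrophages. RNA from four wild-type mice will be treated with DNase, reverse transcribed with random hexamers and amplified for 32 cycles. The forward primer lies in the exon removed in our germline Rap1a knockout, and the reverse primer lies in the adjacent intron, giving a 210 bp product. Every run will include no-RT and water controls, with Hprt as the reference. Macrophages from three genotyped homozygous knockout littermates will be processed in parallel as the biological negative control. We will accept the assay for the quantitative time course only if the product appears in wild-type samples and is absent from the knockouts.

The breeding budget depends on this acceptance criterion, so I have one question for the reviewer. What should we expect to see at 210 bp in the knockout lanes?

A primer pair with one site in an exon and the other in the adjacent intron amplifies unspliced Rap1a RNA and genomic DNA. That suits your question, since introns are generally removed within minutes, and the unspliced transcript therefore follows transcription more closely than mature message does.

A knockout can retain an active promoter and go on making intron-containing RNA, which would be a concern if both primers lay outside the deletion. Here, however, the forward site is gone from both alleles, so neither that RNA nor the knockout's DNA can yield the product. Because the deletion is germline, there are also no unrecombined cells to supply template. Rap1b or a processed pseudogene might resemble the exon, but should lack the intronic site.

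The wild-type signal could conceivably be too scarce to make the comparison useful. Yet ten nanograms of RNA represents roughly a thousand cells, and 32 reasonably efficient cycles amplify about a billionfold. Even a hundred cDNA copies would give around twenty nanograms of product, enough to see. The same sensitivity means that a little surviving genomic DNA could give a band in wild types alone, but your DNase treatment and no-RT controls already address that. The water control checks for contaminated reagents, and Hprt will show that an empty knockout lane had usable cDNA behind it.

I therefore expect no 210 bp band in the knockout lanes, and I am confident of that. The acceptance criterion is sound, and I recommend proceeding with the breeding as proposed.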